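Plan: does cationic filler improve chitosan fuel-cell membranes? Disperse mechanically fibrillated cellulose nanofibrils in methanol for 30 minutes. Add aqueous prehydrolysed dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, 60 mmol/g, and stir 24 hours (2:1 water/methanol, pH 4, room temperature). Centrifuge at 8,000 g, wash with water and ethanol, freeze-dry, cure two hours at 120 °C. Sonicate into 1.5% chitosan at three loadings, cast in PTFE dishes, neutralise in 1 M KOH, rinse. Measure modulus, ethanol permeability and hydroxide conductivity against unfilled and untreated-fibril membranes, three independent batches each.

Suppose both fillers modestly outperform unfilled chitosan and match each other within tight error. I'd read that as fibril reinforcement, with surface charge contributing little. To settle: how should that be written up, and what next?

Before interpreting a tie, we need to know whether the two fillers still differed when measured, so let's follow the silane. At 60 mmol/g, we add roughly 30 g per gram of cellulose. That sounds ample, but a molecule with a charged head and an eighteen-carbon tail in watery methanol can form micelles and condense with its neighbours. What reaches cellulose at pH 4 and room temperature is mostly adsorbed, because bonding to the surface largely requires drying and heat. We wash with water and ethanol before that cure, so much of it could leave first.

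Whatever survives is sonicated in presumably acidic chitosan and then soaked in 1 M KOH. Hydroxide readily enters the swollen film and attacks both the silicon-oxygen-carbon links to cellulose and the siloxane network. The ammonium group itself should tolerate a brief cool soak, but it can lose its anchor and migrate or rinse away. We therefore have two routes to nearly bare fibrils, either of which would give a tight match across all three batches.

Could the greasy tails keep the coating in place, or could condensed silane have pelleted with the fibrils? Both are possible, although a heavy hydrophobic deposit would probably alter dispersion, modulus or permeability. Matching on all three properties makes similar surfaces more plausible, and nothing we measure establishes the charge.

I would write that both fillers modestly improved the membranes, consistent with fibril reinforcement, and that silane treatment gave no detectable extra benefit, with its retention unverified. I'm confident the result cannot yet show that charge contributes little, though less sure where any loss occurs. Next, we should measure zeta potential and silicon and nitrogen content on untreated fibrils, cured fibrils, and cured fibrils taken through the same acid, sonication, KOH and rinses without chitosan. The charge interpretation becomes reasonable only if that last sample remains clearly cationic.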